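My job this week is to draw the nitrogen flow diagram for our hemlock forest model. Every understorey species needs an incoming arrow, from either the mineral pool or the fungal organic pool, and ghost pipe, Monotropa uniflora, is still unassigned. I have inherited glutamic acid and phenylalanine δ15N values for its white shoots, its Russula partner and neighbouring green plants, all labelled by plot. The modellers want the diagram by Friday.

A quick assignment from glutamic acid minus phenylalanine could wrongly connect ghost pipe to the mineral pool. In fungus-fed plants, phenylalanine can climb around 10–20‰ above the partner while glutamic acid hardly moves, making the gap resemble an autotroph's.

For each compound, I will instead subtract the plot's green-plant mean and, separately, Russula. The fungal arrow goes in if both enrichments over neighbours exceed reference variation and phenylalanine rises more over Russula. With evidence this limited, it stays provisional until traced, and enrichment cannot set its width.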